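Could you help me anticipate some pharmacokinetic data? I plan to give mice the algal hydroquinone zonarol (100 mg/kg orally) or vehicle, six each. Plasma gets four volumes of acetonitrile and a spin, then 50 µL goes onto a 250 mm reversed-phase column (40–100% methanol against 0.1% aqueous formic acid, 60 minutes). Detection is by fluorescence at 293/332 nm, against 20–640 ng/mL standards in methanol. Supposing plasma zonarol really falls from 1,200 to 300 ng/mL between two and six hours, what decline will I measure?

The fivefold dilution puts the extracts at 240 and 60 ng/mL, both comfortably within the standards. If the measured decline were wrong despite clean vehicle samples and a linear calibration, what could have escaped notice?

Endogenous fluorescence would flatten the decline, and both tryptophan and tocopherols respond near these wavelengths. However, tryptophan should elute far earlier than zonarol, and tocopherols considerably later. Reducing a fourfold fall to threefold would require a coeluting background equivalent to 150 ng/mL in plasma, or 30 ng/mL in the extract. That exceeds the lowest standard and would be obvious in vehicle mice. Zonarol metabolites would escape that control, but the likely glucuronides and sulfates should separate from the parent on this long gradient.

The step neither control sees is recovery from plasma, because the standards are in methanol. Zonarol could be lost with the protein pellet or through oxidation. Four volumes of acetonitrile should extract it well, however, and any constant fractional loss cancels in the ratio. An apparent threefold fall would require recovery a third higher at six hours, which is unlikely with matched handling.

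The measured decline should therefore be about fourfold, or 75%, corresponding to an apparent half-life of two hours. After multiplication by five, the readings should be near 1,200 and 300 ng/mL, with both slightly lower if recovery is incomplete.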